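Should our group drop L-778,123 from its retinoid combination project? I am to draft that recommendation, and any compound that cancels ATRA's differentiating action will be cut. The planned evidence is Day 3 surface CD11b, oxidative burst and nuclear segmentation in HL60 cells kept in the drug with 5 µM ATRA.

That evidence would condemn the compound prematurely. Continuous exposure depresses all three readouts here while granulocytic mRNAs rise strongly.

I need Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, including untreated, drug-only and ATRA plus vehicle references. Since transcripts cannot prove function, I also need cells washed free of both agents at 24 hours, beside an equivalent ATRA-only pulse. This schedule yields markers and burst by Day 3, although nuclei remain unlobulated.

I will request both and keep the compound if they show induction and recovery.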